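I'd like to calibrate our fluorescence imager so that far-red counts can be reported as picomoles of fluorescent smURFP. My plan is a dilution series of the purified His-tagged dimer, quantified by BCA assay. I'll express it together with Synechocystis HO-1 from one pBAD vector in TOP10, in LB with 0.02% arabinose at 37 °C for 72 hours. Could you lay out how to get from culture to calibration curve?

Your imager sees only chains that carry biliverdin, while BCA counts all of them, and the gap depends on how hard you induce. With your recipe, around 80% of chains can be empty despite the heme oxygenase. A curve built on that stock would overstate the fluorescent protein in your unknowns roughly fivefold.

The largest gain comes from reducing arabinose to 0.002%, which can shrink the empty share to around 10%. That estimate has yet to be confirmed by repetition, so don't use it as a correction factor. Work through the following instead.

1. Grow a pilot at each arabinose level and purify them identically.

2. Read A642/A280 to see which is better loaded, and measure total recovery. The lower level will probably give less protein, by an amount you will have to find out.

3. Scale up at 0.002% if its ratio is higher and the recovery will cover your calibrations.

4. Since a standard should be almost fully loaded, bring this protein to 40 µM in PBS with 10% fetal bovine serum and 400 µM biliverdin. Keep it shaking at 37 °C for 24 hours.

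5. Recapture it on nickel resin and wash well to clear excess biliverdin and serum proteins. Exchange the eluate into your imaging buffer before measuring its concentration.

6. Obtain the loaded fraction by intact-protein LC-MS, and multiply the total chain concentration by that fraction.

7. Image the dilutions with the same vessel, volume and settings as your unknowns. Subtract a buffer blank and fit counts against picomoles of loaded chains over the linear range.

Accept the batch as your standard when LC-MS shows it is close to saturation, and label it with the concentration of loaded chains.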